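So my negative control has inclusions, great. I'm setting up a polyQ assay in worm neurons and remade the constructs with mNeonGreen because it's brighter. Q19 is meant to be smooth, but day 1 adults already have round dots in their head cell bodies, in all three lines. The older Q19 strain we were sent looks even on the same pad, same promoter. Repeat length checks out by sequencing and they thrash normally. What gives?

Most likely it's the mNeonGreen, helped along by high expression. Although monomeric in vitro, it can form round foci in worm head neuron cell bodies with no polyQ attached. That fits three spotty lines beside a smooth older strain. Normal thrashing doesn't distinguish the possible causes.

1. If the tag is aggregating, lowering the dose or moving it to the other end may not cure it, as weaker foci can persist at single copy. Rebuild with monomeric EYFP (mEYFP), which stays diffuse on its own. Check that it carries A206K, since ordinary EYFP can form some foci, and avoid mCherry, which also aggregates.
2. High array expression can drive even a short repeat into puncta. The same promoter doesn't guarantee the same dose, and three lines from one injection mix can all be overloaded. Check whether the dots favour the brightest cells and animals. If so, reinject at 1 to 5 ng/µl, made up to 100 ng/µl with carrier DNA, or use a single-copy insertion. Compare levels with the old strain by qPCR, since brightness isn't comparable between fluorophores.
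3. PolyQ is sensitive to its flanking sequence. Compare the whole reading frame with the old construct, and restore the original linker and tag orientation if they differ.
4. The dots may be lysosomes holding fluorescent protein, as mNeonGreen tolerates acid better than YFP does. Overlap with a lysosomal marker such as LMP-1 would support this, in which case lower expression or the original tag should help.

Before injecting anything, look in the red channel if you used a red co-injection marker, since those often form puncta that can bleed through. Then try FRAP on a few dots, with a long-repeat line for comparison. Fast recovery argues against solid inclusions, although poor recovery fits tag aggregates, polyQ inclusions and lysosomes alike.

The most useful next injection is mNeonGreen alone alongside Q19::mNeonGreen and Q19::mEYFP, all from the same promoter, each at your original and the lower concentration. Dots with the tag alone and a smooth Q19::mEYFP at matched expression implicate mNeonGreen, while dots only with Q19 implicate the fusion. If both fusions are spotty only at high dose, it was expression.

Hold off scoring the long repeats until Q19 is smooth at matched expression through the oldest age you plan to assay. If the tag is responsible, move the whole series to mEYFP or back to the original fluorophore. Inclusions are bright anyway, and your results will be easier to compare with published work.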